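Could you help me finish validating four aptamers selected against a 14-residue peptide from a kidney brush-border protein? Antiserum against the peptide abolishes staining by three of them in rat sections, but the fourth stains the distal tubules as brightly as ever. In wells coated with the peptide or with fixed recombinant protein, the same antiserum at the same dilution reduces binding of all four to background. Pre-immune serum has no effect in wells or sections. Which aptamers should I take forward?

Take the three blocked aptamers forward, and set the fourth aside as probably staining something else.

Staining that survives a block can mislead when the antibodies concentrate on one part of a peptide and the aptamer binds another. Fourteen residues leave room for that. However, your antiserum stops the fourth aptamer from binding both the peptide and the fixed protein, so it does deny that aptamer its site. The loss of staining by the other three shows that it also works in your sections. There is no reason to test for a second epitope on antibody-captured peptide, and the ordinary reading of the block applies.

Finish the validation as follows.

1. Cut adjacent sections from several animals, keeping fixation and any antigen retrieval the same throughout.
2. For each retained aptamer, treat one section with antiserum, one with pre-immune serum at the same dilution, and one with buffer. Use your established blocking conditions.
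3. Stain them together at the same aptamer concentration. Include a section without aptamer to reveal detection background, and one with a scrambled oligonucleotide to reveal general nucleic acid binding.
4. Image matching regions at identical settings and subtract background. Divide the signal after antiserum by the signal after pre-immune serum to obtain the fraction that resists blocking.
5. Choose the aptamer with strong, reproducible staining and the smallest resistant fraction.

In your report, put the well and tissue results side by side, because together they justify dropping the fourth aptamer. It recognises the target in a well, but its distal tubule signal survives a treatment that prevents that recognition, which makes it unsuitable for this stain.

Describe the other three as giving staining consistent with the intended target. Blocking cannot exclude a related protein that shares the epitope, so check your final choice on knockout tissue if it is available.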